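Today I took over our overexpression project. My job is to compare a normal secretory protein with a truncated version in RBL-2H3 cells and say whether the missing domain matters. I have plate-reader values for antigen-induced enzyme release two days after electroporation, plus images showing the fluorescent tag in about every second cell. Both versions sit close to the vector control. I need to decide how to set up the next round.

These numbers arise when every responding cell in a well empties granules into the same liquid. The reader cannot tell who released what. With half the cells lacking plasmid, each construct's effect shrinks by about half, and so does the gap between them.

I therefore need a purer population on assay day. I would normally think of G418 as a job of a week or longer, yet a 24-hour exposure can take these cells to nearly 90% positive.

First I will check all three plasmid maps for mammalian neomycin resistance. I will electroporate twice as many cells, leave them a day in complete medium, and keep every group, vector included, in 0.6 mg/ml G418 for the second day. At 48 hours I will rinse, replate matching live counts and add IgE. My readout will be released activity over released plus cell-associated activity, with unstimulated wells for each plasmid.

Independent confirmation of this approach is thin, so I will compare treated and untreated dishes on the cytometer. Munc13-4 will serve as my positive control.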